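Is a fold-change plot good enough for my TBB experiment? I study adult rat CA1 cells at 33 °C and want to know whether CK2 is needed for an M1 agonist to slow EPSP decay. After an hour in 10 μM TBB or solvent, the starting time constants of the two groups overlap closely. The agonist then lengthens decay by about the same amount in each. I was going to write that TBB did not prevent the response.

Your plot and your sentence are both fine. The time to worry is when TBB has slowed decay before the agonist goes on, which it can do even in the presence of apamin. The EPSP may then be too prolonged to lengthen much further, and fold changes make it look as though the receptor has stopped inhibiting SK channels. Sorting that out takes direct recordings of apamin-sensitive current.

You say that the starting time constants overlap, so there is no baseline shift for normalization to hide. Experience with TBB differs from lab to lab, and that raw comparison is the check to make in any new preparation.

Go ahead and divide each cell's time constant in agonist by its own starting value. Show the individual ratios, give the difference between TBB and solvent with a confidence interval, and list the baseline values in milliseconds. The interval matters because it tells readers how large a partial CK2 contribution your data still allow. Your claim needs no additional experiment.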